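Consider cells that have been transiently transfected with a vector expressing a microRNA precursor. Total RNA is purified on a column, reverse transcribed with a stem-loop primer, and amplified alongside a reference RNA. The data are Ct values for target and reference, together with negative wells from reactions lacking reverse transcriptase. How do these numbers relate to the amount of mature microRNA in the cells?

Start with what reaches the tube. The column delivers RNA along with some DNA, including vector encoding the precursor. Both can generate product, and a hydrolysis probe does not distinguish their origins.

Write the target signal, relative to the reference, as M + D, where M comes from mature microRNA and D from DNA. Assuming doubling in each cycle, 2^(−ΔCt) = M + D, with ΔCt = Ct(target) − Ct(reference).

Omitting reverse transcriptase removes M, but it also removes most of D, probably because that enzyme copies DNA too. A negative well is therefore compatible with a large D.

Separating the terms requires removing D alone. Digest one aliquot with DNase I, handle another identically without the enzyme, and reverse transcribe both. The first gives M and the second gives M + D, so:

Fold inflation = (M + D)/M ≈ 2^(ΔCt treated − ΔCt mock).

This assumes complete digestion, which you verify by processing RNA-free vector both ways. Because D depends on the assay, and few have been characterized, check each one and quantify from digested RNA by default.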